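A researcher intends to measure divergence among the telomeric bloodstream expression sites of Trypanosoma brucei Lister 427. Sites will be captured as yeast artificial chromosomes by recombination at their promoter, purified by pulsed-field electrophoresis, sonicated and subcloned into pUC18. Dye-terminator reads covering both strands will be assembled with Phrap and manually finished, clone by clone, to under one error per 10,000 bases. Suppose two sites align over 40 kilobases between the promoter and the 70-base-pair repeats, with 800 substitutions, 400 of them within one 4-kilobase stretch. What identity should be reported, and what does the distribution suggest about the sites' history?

The sequence first passes from a trypanosome telomere into yeast. Capture at the promoter leaves upstream DNA behind but retains the region being compared. Yeast could rearrange repeats or, rarely, join related fragments. However, repeat instability mainly changes copy number, and the 70-base-pair repeats lie outside the alignment. Propagation could not plausibly create 400 substitutions, and a chimera would require a second donor molecule and additional recombination, making it an unlikely explanation.

The DNA then passes through electrophoresis, sonication, subcloning and assembly. Contaminating yeast DNA assembles separately, while fragments that clone poorly leave gaps for finishing to close. Assembling each clone separately prevents reads from different expression sites from mixing, although duplicated genes within a site still need correct placement. At under one error per 10,000 bases in each sequence, fewer than about eight of the 800 differences should be errors, affecting identity by at most about 0.02 percentage points.

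Finally, alignment leaves out insertions and unmatched sequence, so the number describes shared positions only. The 800 substitutions in 40,000 bases give 98.0% identity. An even distribution would put about 80 in any 4-kilobase stretch, so 400 is far beyond chance. The cluster is real, but its cause needs some care, because diversifying selection or relaxed constraint can also concentrate differences.

The report should give 98.0% identity overall, excluding gaps, with 90.0% in the 4-kilobase stretch and about 98.9% across the remaining 36 kilobases. This ninefold contrast in divergence suggests a mosaic history, most plausibly through recombination or gene conversion. Either the stretch came from a more distant donor, or the surrounding sequence was recently homogenized. Two sequences alone cannot establish the direction or exclude selection, but sharp boundaries and a close match to that stretch in a third site would strongly support exchange.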